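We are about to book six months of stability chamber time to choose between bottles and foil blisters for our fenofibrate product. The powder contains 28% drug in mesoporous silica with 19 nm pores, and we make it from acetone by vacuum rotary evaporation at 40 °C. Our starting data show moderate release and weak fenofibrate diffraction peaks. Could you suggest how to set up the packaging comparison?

Starting with this batch could spend six months judging packages on a defect introduced during manufacture. It already contains crystals, which may grow in either pack. Cool evaporation is the likely source, probably because drug precipitates before it is adsorbed.

Remake the powder first, still at 28%, and boil the solvent away at atmospheric pressure. That is the main correction. I would also move to ethyl acetate, since powder from boiling acetone can start well and deteriorate on storage. Dissolve 2.8 g of drug in 125 mL, add 7.2 g of silica, and evaporate at 77 °C and about 50 rpm with the vent open. Hold off the vacuum until all visible liquid is gone, then apply less than 10 mbar for 30 minutes and check the remaining solvent.

Divide the new material between the packs and store it at 40 °C and 75% humidity. At the start and at each sampling, run calorimetry, diffraction and two-hour non-sink dissolution. Long-term stability is not established for this process, so keep the full six months.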